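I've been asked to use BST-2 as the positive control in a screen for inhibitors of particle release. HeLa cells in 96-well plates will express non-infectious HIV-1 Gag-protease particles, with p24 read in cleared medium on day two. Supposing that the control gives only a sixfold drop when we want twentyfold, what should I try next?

Before adding more BST-2, I should ask what sets the floor of an assay that accepts signal from several origins. Suppressing one origin leaves the others standing. Dilute benzene cultures, for instance, can make nitrite without touching benzene, probably by using vitamins. My floor could be free capsid, probably untouched by tethering, and I might discard a control that works well.

Most of its remaining p24 may be non-pelletable, so sixfold is a probable minimum and could conceal 20–40-fold. Findings elsewhere are inconsistent, so I'll pool wells for each condition, save input, and spin equal volumes at 23,000 g for three hours. If pellet and supernatant account for the input and the pellet ratio is much larger, I'll change the readout to pelleted p24.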